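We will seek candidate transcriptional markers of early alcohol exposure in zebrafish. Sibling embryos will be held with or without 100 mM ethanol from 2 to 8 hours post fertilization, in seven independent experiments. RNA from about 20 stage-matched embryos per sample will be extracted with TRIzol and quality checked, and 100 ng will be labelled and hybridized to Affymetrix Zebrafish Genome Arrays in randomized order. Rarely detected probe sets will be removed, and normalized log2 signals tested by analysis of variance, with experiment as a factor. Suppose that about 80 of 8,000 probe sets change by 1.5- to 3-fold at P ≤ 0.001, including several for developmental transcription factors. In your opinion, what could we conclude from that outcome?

Let's imagine that our markers fail on follow-up, although the RNA and arrays passed every check. What could have slipped through?

We can start with labelling and hybridization. Amplification favours some transcripts, and probes differ in affinity, but we compare each probe set with itself, so those biases largely cancel. To manufacture a 1.5-fold change, an artefact would have to track ethanol treatment across seven experiments despite equal input and randomized order. That is unlikely. Background and saturation can distort magnitudes, but they usually compress them, and with only 1% of probe sets changing substantially, normalization should be well behaved.

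Further back, we have the embryos. Ethanol can slow epiboly, and developmental transcription factors change quickly at this age, so a simple delay could look like a specific response while leaving RNA quality perfect. However, we matched stages, which removes most of that difference. A residual mismatch might explain a few steeply changing transcripts, but probably not the bulk of the list.

Now we put chance on the board: 8,000 tests at 0.001 give about eight false positives. Against 80 hits, that is a false discovery rate of roughly 10%.

So we could conclude that this exposure reproducibly alters the abundance of a small set of transcripts, including some encoding developmental regulators, and that roughly 70 of our hits are probably real. They are sound candidate markers, which is what we sought. We would next confirm the strongest by quantitative PCR in fresh clutches. Whether they are specific to alcohol, direct targets, or causes of later defects remains open.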